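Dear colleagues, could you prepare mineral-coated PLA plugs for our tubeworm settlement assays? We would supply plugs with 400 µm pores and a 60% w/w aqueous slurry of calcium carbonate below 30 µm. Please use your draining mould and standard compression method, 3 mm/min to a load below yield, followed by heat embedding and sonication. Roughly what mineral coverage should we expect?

The answer depends on a race in your pressing step, where liquid is free to leave while solids are still being delivered. The longer delivery takes, the drier and less mobile a mixture can become. Our standard method would give your slurry over a minute to drain during a 5 mm stroke, which is probably why such speeds give poor infiltration even with pores this large. Expect sparse coverage, though we can't give a reliable percentage. Your larvae would meet largely plastic, and weak settlement could be misread as indifference to carbonate.

We suggest keeping your load and raising the plunger speed to 100–200 mm/min, with no slowing before the target. You can then expect coverage of around 60%, which we would check in electron micrographs of a sectioned plug. Please send spares so that we can adjust the stop trigger for overshoot, and we'll run the batch at 150 mm/min.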